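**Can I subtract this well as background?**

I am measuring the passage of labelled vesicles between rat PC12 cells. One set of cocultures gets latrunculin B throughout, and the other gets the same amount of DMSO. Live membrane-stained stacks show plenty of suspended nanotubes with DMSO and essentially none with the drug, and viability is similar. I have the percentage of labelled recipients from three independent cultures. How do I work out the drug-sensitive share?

Data like yours arise when vesicles reach recipients by several routes, including actin-dependent tubes. Latrunculin binds actin monomers and prevents those tubes from forming, leaving the transfer that can proceed without them.

That reasoning fails in Dictyostelium, where 10 µM latrunculin B boosts tube numbers some 25-fold, possibly with help from microtubules, and tubes also appear in latrunculin A. On the limited evidence available, those amoebae need 50 µM cytochalasin D as the control. You have rat cells, in which suppression is the usual response, and your live membrane images confirm it. Keep your control and go ahead.

For each independent culture, subtract the percentage of labelled recipients with latrunculin B from the percentage with DMSO. To express this as a share, calculate 100 × (DMSO − latrunculin) / DMSO. Show all three values, along with their mean and spread.

Call the result latrunculin-sensitive transfer, because actin also contributes to uptake and cell movement. A time-lapse of vesicles travelling along a tube into a recipient would establish that the route is used.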